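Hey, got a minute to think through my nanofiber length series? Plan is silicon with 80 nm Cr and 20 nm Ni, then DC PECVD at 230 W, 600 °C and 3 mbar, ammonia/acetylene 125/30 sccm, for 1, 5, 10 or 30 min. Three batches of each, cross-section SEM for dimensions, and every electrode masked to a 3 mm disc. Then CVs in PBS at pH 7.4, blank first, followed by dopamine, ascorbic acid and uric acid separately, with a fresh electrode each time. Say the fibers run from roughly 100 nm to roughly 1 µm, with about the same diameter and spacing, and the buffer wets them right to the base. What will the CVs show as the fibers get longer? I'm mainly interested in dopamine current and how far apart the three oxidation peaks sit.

If this series gave a wrong answer despite clean blanks, consistent batches and good SEM images, the likeliest unseen step would be the plasma exposure. Longer growth could change defects or nitrogen content along with length. To dominate the dopamine trend, however, that change would have to rival a roughly tenfold increase in sidewall area. With gas mixture, power and temperature fixed, that is unlikely. The one-minute sample is the most likely to differ, and small potential shifts should not be assigned solely to geometry without XPS or Raman.

A second error would be expecting every current to follow area. At ordinary scan rates, the diffusion layer is tens of micrometres thick, so even a 1 µm forest collects dissolved analyte essentially as a flat disc, and its trapped liquid adds little. Cationic dopamine, however, adsorbs on carbon and can accumulate along the wetted walls. Ascorbate adsorbs weakly and oxidises sluggishly, so extra area mainly lowers its local current density and hence its overpotential. Dopamine and urate, being faster, have less overpotential to lose.

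Longer fibers should therefore give a larger, more adsorption-shaped dopamine peak, especially at low concentration, on a larger capacitive background, although the gain need not be tenfold. Ascorbate should shift negative, away from dopamine, towards roughly 0 V against Ag/AgCl. Dopamine should remain at roughly 0.2 V and urate at roughly 0.3–0.35 V. The three peaks should become better resolved, mainly through a wider ascorbate–dopamine gap, with much less change between dopamine and urate.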